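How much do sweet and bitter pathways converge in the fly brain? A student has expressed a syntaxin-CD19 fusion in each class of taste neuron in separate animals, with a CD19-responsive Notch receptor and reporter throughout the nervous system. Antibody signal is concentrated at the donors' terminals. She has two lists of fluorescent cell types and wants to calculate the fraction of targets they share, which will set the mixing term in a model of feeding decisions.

The receptor reports contact with ligand, whether or not that contact is a synapse. As a rough model, write a cell's stimulation as S = aX + bY, where X and Y are its synaptic and nonsynaptic contact areas, and a and b are the ligand densities there. The cell lights up when S exceeds a threshold T.

Staining shows that a exceeds b. Specificity requires something else, namely that bY stays below T when X is zero. Failure of this condition probably explains why syntaxin and neurexin fusions label non-partners despite convincing enrichment. The shared fraction is the number of types on both lists divided by the number on either, so a bystander touching both pathways counts as convergence.

Since images do not reveal T, she must test cells for which X is known to be zero.

1. She should obtain CD19 fusions with its extracellular domain after neuronal synaptobrevin's transmembrane segment or at syndecan's amino terminus, plus a receptor bearing neuroligin's intracellular domain.
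2. She should express each ligand in one olfactory receptor neuron class, with receptor confined to projection neurons across many glomeruli and a membrane-bound reporter.
3. Labeled uniglomerular neurons outside the donor glomerulus are her false positives. Any ligand giving more than driverless controls is rejected. Multiglomerular cells are tallied separately.
4. Real partners can also fall below T, so she should check known cell counts and stain for tagged receptor before trusting absences.
5. Extra ligand copies can raise both a and b, so she should vary dose and retest specificity each time.
6. In the taste circuit, she should check local non-partners, compare both ligands and report the fraction of hemispheres showing each target. Only then should she calculate overlap.

Support comes from a few glomeruli, and laboratories report mixed outcomes, which makes her local check essential. New shared targets remain provisional until electron microscopy or paired recordings confirm them.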